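If you grew pancreatic progenitors from stem cells, you would expect a dish rich in both standard identity markers to give plenty of insulin-making cells. Sometimes it gives almost none. The marked cells can also be expressing intestinal genes, possibly because their regional identity has shifted.

Now take mice whose blood vessels cannot secrete Wnt signals. Some liver cells still stain for the enzyme that activates carbon tetrachloride, yet a single dose causes no detectable injury, perhaps because activation is too weak. In both examples, a necessary ingredient is visible and the outcome never follows.

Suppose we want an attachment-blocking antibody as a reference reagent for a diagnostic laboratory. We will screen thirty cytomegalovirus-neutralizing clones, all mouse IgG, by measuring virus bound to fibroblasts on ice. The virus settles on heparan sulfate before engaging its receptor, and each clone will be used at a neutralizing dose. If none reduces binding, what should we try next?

Before you order more clones, ask whether the screen measures the outcome or merely something needed for it. When a treatment acts between the two, the measurement goes on announcing success. Virus on a chilled cell is our positive stain, and virus firmly held by a warm cell is the result we care about. If ice mostly reveals loose tethering, we could be discarding the very antibody we want.

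So remember that no change on ice does not mean no effect on attachment. An inhibitor can be silent in the cold and halve the particles retained at 37°C. We know that from just one inhibitor, so it promises no hits, but it justifies retesting.

Give cells the pretreated virus for 20 minutes at 37°C, swap in medium with the same antibody, and fix 100 minutes later. Count surface and internal particles against an irrelevant IgG. Score penetration separately, as capsids that have lost their envelope label. Then shortlist the clones that lower the total, and check with earlier samples that the missing particles were not simply degraded.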